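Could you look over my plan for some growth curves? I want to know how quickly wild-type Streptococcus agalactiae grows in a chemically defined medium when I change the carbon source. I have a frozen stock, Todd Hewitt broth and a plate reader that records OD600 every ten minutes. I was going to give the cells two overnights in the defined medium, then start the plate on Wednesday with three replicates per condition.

Drop those two overnights. Within one to three cultures, defined medium can enrich mutants of FabT, the fatty acid synthesis repressor, so your curves could overstate wild-type growth. Grow three colonies separately in Todd Hewitt, subculture to mid-log phase, wash twice in sugar-free defined medium, and inoculate the plate directly. Fit rates after the first one or two doublings. Sanger sequence *fabT* from whole-population samples of the inoculum and endpoints, looking for mixed peaks, although variants below about 15–20% can escape detection. The evidence covers one strain and recipe, so checking yours matters.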